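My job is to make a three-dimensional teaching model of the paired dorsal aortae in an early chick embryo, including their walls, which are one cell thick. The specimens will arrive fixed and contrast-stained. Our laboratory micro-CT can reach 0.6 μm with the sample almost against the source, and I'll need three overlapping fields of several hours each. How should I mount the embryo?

Those fields add up to most of a day with a flimsy object next to something warm. Whenever a picture is assembled from successive views, the subject must stay the same throughout. If the instrument gradually heats and distorts it, early and late views disagree, however firmly the holder is clamped.

For me, that puts the aortic walls at risk. Layers this thin can blur or cave in during submicron scanning, with radiant heat the probable cause. The last field might show flattened vessels, and I would build a false narrowing into the model.

I need both support and shielding, then. I'll set the embryo in just-melted cocoa butter inside a straw about 4 mm wide. Crystalline though it is, the butter appears featureless at this resolution, so I can try a simple threshold first. Around the straw I'll wind a few layers of reflective Mylar, covering all three fields, to reflect heat while letting X-rays through. The fastening goes beyond the scanned length, and the whole thing must clear the source at every angle. Once it has equilibrated, I'll take matching projections several minutes apart, and add film or distance if they show movement.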